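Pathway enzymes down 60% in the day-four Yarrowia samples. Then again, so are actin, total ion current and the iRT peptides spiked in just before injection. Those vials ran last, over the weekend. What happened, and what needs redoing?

This looks like a loss of LC-MS sensitivity over the weekend. The iRT peptides went in after sample preparation, so their matching drop points to injection or detection, and there is no evidence yet that the enzymes changed. You probably only need to reinject.

Run a fresh QC standard, an earlier good sample and one day-four vial, then compare:

- If all three are low, suspect a fouled emitter or dirty inlet, especially if signal declined with run order. Replace the emitter, clean the inlet and recalibrate. Shifted retention times or pressure would send me looking for an LC leak or blockage first.
- If only day four is low, check for bubbles or too little liquid for the needle, then spin and transfer it to a fresh vial. Peptides can also adsorb while waiting, so try a frozen aliquot.
- If that aliquot is low too, suspect ion suppression, since older Yarrowia cultures can be rich in lipid. Dilute fivefold with iRT held constant, and repeat the cleanup if iRT recovers.

Once QC passes, rerun everything since the last good QC in random order, including a few earlier samples and a pooled QC every six to eight injections. Normalising to iRT is fine for a provisional look, but cannot recover weak peptides that disappeared.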